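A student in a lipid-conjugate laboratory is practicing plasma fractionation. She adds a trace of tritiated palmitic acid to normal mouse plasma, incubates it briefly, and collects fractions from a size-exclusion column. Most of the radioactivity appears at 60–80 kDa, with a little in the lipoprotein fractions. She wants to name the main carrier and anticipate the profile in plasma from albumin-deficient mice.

**Question 1. When would a peak of this size be ambiguous?**

It would be ambiguous if the palmitate were attached to a phosphorothioate oligonucleotide. That backbone binds other proteins tightly, including histidine-rich glycoprotein, which is about as large as albumin. Such a conjugate can remain at 60–80 kDa without albumin, so all its carriers must be ranked by site concentration divided by Kd.

**Question 2. Does that concern apply to her sample?**

No, it does not. Her tracer is palmitic acid alone, with no oligonucleotide to recruit those proteins. Albumin is abundant, has several strong fatty-acid sites, and is the established plasma carrier of unesterified fatty acids. She should assign the peak to albumin and report its counts as a fraction of all counts recovered.

**Question 3. What should she expect without albumin?**

She should expect the 60–80 kDa peak to shrink and a larger share of the label to travel with lipoproteins, which also accept fatty acids. She can run the deficient plasma under identical conditions and compare the fractions after checking recovery.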